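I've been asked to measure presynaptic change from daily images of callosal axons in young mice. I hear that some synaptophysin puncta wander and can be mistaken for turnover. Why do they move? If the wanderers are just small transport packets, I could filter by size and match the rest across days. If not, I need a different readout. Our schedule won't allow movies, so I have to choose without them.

What I can rely on is the behavior. Most puncta stay still, while some move intermittently, split or merge within minutes. The explanation is open: a mover might be vesicle cargo, a terminal without a partner, or part of a synapse, and this label can't tell those apart.

So I have no basis for dismissing movers as transport packets. Nor would size remove them. Over five minutes I should expect movement in about a sixth of small puncta and a tenth of large ones, with the dividing line near 2.5 µm. A filter might lessen the error, but any large punctum leaving my matching radius would still register as one loss and one gain. Without movies, I can't show that this is negligible.

That decides it in favor of net density. I'll count the same volume daily with unchanged settings, initially accepting diameters of 0.5–5 µm, and discard sessions with regrown bone or altered mean punctum intensity. Then I'll average D = count/volume over three-day bins, inspect each field separately, and report 100 × (D₂ − D₁)/D₁.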